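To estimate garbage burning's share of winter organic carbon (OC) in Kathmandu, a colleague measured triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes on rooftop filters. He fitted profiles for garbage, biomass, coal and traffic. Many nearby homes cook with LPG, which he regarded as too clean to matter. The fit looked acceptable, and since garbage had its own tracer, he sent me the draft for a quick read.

Put LPG in the base run, substituting a natural gas profile if needed. Although it adds little OC and lacks a unique tracer, it can supply substantial PAHs. Without it, garbage can absorb those PAHs and rise by roughly half, because triphenylbenzene is only one weighted constraint. Fit statistics may barely move, and unapportioned OC may misleadingly shrink. Evidence for that magnitude is thin, so run the model with and without gas, changing nothing else. Compare all sources, look for overpredicted triphenylbenzene, and report the estimate that includes gas alongside the range.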